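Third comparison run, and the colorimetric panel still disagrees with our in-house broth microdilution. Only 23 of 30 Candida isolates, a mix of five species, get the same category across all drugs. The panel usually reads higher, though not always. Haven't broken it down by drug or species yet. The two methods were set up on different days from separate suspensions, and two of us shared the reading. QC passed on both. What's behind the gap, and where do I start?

My best bet is a small upward shift on the panel pushing near-breakpoint MICs into the next category, with separate setups adding scatter. Requiring every drug to match is also harsh: seven discrepancies across, say, 150 isolate and drug pairs would be 95% agreement.

Start with your existing data. For each drug and species, calculate essential agreement (within two dilutions) and categorical agreement, aiming for at least 90%. Then look for these patterns, likeliest first:

- Differences of one or two dilutions around a breakpoint suggest ordinary method variation. Check that both methods use the same current breakpoints.
- Caspofungin discrepancies, especially in C. glabrata and C. krusei, are a known problem. Rely on micafungin or anidulafungin.
- Large azole gaps in C. albicans or C. tropicalis suggest trailing. Read the broth at 50% inhibition at 24 hours, and the panel exactly as its insert directs.
- Differences that follow the reader or day suggest endpoint judgment or inoculum, which QC strains can miss. Agree on reading rules and check colony counts.

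Next, retest the seven plus a few concordant isolates on one day, diluting one 0.5 McFarland suspension per isolate for both methods. Include purity plates and have both of you read blind. Send persistent large discrepancies to a reference laboratory, prioritizing any that are susceptible by panel but resistant by broth.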